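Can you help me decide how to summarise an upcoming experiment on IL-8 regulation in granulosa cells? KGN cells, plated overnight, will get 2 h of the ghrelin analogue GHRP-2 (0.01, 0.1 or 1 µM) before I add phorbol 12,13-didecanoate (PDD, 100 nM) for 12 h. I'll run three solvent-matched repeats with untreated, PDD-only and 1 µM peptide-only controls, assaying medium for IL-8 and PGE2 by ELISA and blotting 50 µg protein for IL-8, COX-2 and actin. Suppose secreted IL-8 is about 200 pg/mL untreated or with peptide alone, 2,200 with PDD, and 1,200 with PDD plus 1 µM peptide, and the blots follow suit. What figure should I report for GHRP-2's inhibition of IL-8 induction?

Since you want inhibition of induction, the quantity to compare is the rise above baseline. PDD adds 2,000 pg/mL to the untreated level, while PDD with peptide adds 1,000 pg/mL to the peptide-only level. Both baselines are 200, so the same subtraction is justified on each side. Dividing the raw concentrations would give a 45% reduction, but that includes basal secretion, which does not cancel in a ratio.

What else might differ between those wells? Solvent and PDD exposure are matched, but an ELISA of medium also depends on how many living cells are secreting. If GHRP-2 were toxic, cell loss could look like inhibition, and the peptide-only control would not cover toxicity that appears only alongside PDD. To explain your result, however, the combination would have to remove roughly 45% of the secreting cells averaged over the 12 hours, which should be conspicuous under the microscope. More tellingly, your blots compare equal amounts of protein and show the same fall in IL-8 against actin, which simply having fewer cells would not produce. That also argues against the peptide merely blocking secretion or interfering with the ELISA. With basal output unchanged as well, toxicity on that scale is unlikely, although a viability reading in the combination wells would document the point.

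Report that 1 µM GHRP-2 inhibited PDD-induced IL-8 secretion by about 50%, calculated as 100 × [1 − (1,200 − 200)/(2,200 − 200)]. Work it out within each repeat using that repeat's controls, then give the mean and spread alongside the raw concentrations. State the conditions, namely 2 hours of pretreatment followed by 12 hours with 100 nM PDD, and present the blots as supporting evidence.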